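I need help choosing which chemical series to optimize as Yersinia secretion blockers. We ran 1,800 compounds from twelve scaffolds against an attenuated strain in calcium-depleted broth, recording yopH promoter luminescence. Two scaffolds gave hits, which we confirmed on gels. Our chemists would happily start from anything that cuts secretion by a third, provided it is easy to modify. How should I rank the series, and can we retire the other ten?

Keep all twelve for now. Your reporter senses secretion through feedback that seems to require roughly 70% inhibition, so a series giving 30–50% could look inert at any cutoff. That threshold rests on little evidence, so check it by titrating a partial inhibitor against gels.

Rescreen all 1,800 compounds for secreted YopM–β-lactamase, assaying supernatants with nitrocefin. From density-corrected absorbances, calculate inhibition as 1 − (compound − null)/(vehicle − null), where null is a secretion-deficient mutant. Exclude toxicity and enzyme inhibition, confirm on gels, and rank scaffolds by reproducible secretion inhibition, whatever their luminescence.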